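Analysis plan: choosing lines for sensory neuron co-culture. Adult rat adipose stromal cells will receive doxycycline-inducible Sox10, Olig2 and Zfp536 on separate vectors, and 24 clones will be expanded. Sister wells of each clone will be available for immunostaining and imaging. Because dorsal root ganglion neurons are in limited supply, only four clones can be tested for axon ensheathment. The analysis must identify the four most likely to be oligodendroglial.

In these cells, Sox10 expression is sufficient for both growth and O4 staining, even when conversion is incomplete. A vigorous O4-positive clone could therefore lack one or both partner vectors. Selection will rest on cell shape together with myelin-associated glycoprotein (MAG), which the starting cells do not express.

Vector-only and Sox10-only cultures will be processed with the clones. Nothing will be scored or discarded for lack of branching during the first four weeks of induction, because branched cells are still scarce at three to four weeks even with all three factors. Sister wells will be fixed at week six.

An observer blind to identity will count small, branched, MAG-positive cells in equal numbers of fields and report them per field and per nucleus. Flat, vacuolated cells will not qualify, however bright their O4 signal, which will be recorded as secondary information.

Among clones clearly exceeding both controls, the four with the highest qualifying fraction will go onto neurons. Since withdrawal of doxycycline causes loss of the phenotype, it will remain in the co-culture medium.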